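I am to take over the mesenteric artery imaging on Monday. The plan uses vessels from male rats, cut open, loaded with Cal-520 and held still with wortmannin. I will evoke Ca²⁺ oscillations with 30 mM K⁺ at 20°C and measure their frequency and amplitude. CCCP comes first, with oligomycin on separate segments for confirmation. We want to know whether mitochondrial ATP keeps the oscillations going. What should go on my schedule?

I can't treat oligomycin as simple confirmation. In this preparation it suppresses oscillations at least partly by raising reactive oxygen species (ROS). The mitochondrial antioxidant MitoTEMPO weakens its effect and leaves CCCP's intact, so two flat traces can conceal different mechanisms. Not every lab gets the same result, which means I need to see what our arteries do.

The antioxidant comparison matters most. I need six groups: vehicle, 10 µM MitoTEMPO, 1 µM oligomycin, oligomycin plus MitoTEMPO, 1 µM CCCP, and CCCP plus MitoTEMPO. I'll record each segment before and after treatment on an identical timetable. The vehicle and MitoTEMPO-only segments have to keep oscillating, or I can't interpret the others.

I'll also measure total ROS alongside superoxide under the same conditions. A superoxide probe by itself could miss the rise and falsely reassure me.

Then I'll work through the outcomes:

- If MitoTEMPO relieves the inhibition by more than any effect it has alone, I won't call the relieved part ATP dependence. Partial recovery leaves room for both ROS and ATP loss.
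- If it gives no relief, I'll confirm that it really prevented any ROS rise, then measure ATP.
- If either drug still inhibits with MitoTEMPO present, I need ATP measurements for that drug. Leftover inhibition might reflect an ATP shortage, but doesn't demonstrate one.
- If oligomycin leaves the oscillations alone, I'll verify that it is active, for instance by checking that it lowers oxygen consumption, and then use it as an ordinary control.

I should score the oscillations separately from the slow Ca²⁺ plateau. Oligomycin spares that plateau, so average fluorescence could obscure the effect I care about.

I'll order MitoTEMPO and both probes, reserve tissue for ATP assays, and book the microscope for all six groups.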